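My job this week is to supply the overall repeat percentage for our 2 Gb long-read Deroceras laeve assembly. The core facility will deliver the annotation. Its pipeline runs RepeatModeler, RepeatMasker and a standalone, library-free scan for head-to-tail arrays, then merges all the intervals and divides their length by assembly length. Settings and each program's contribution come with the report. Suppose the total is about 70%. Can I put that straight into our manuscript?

I would worry if the number came from RepeatModeler and RepeatMasker alone. On this slug's long-read assembly, that pair shows almost no satellites and fails to pick up most tandem sequence. Running Tandem Repeats Finder separately brings in over a quarter of the assembly, so a total lacking such a search would be badly low.

But the facility's standalone scan for head-to-tail arrays is that separate tandem search. Its hits are already inside the number I will receive.

The arithmetic is also what I would do myself. Merging all intervals means that an array reported at several periods, or found by two programs, contributes its bases only once. Dividing by assembly length then gives the fraction I need. Repeating the search would duplicate their work, and adding an allowance for missed arrays would count the same sequence twice.

I'll copy the program names and settings into our methods, keep the tandem contribution on its own line, and use the facility's total as delivered.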